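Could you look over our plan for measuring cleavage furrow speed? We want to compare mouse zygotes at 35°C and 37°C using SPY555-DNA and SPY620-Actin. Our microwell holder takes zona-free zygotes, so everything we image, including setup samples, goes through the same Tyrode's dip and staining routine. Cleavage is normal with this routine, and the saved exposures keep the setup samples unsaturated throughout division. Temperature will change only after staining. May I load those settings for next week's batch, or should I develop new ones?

Load the saved settings. They were chosen on zygotes prepared exactly as next week's will be.

The transfer to worry about is from intact zygotes to stripped ones. Acid Tyrode's removal of the zona pellucida reportedly boosts labeling considerably in mouse zygotes given this dye mix, so an exposure suited to intact cells could saturate after stripping. Your setup samples have had the dip too, and any extra brightness is already accounted for.

Here is how I would run it.

1. Strip and rinse the zygotes as you normally do, keeping the acid exposure brief and the transfer into KSOM prompt.
2. Stain them together at your established concentrations, for the usual time and at the usual temperature. Holding these constant keeps the batch comparable to the setup samples.
3. Divide each female's zygotes between the two imaging temperatures, so that differences between mothers do not masquerade as a temperature effect. Let the chamber stabilize before recording.
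4. Recall the stored laser powers, exposure times and detector settings for both channels. Look at the first stack for focus and clipped pixels, as you would in any session.
5. Record both conditions at the same frame interval, using the DNA channel to identify anaphase and the actin channel to follow the furrow.
6. Measure the distance between the opposing furrow edges in each frame. Fit its decline over the same portion of ingression in every zygote, and report cells that fail to cleave separately.
7. Repeat on independent collection days, and compare temperatures within each collection.

You need neither an intact comparison group nor a fresh exposure series to answer this question. Book the session and acquire both temperature groups with the settings you have.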